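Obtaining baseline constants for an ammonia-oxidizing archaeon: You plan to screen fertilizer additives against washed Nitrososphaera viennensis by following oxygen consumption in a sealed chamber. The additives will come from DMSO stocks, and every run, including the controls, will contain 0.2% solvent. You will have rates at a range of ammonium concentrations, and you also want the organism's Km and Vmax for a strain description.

The usual shortcut is to publish the control fit as the baseline, but that assumes the solvent does nothing. In short assays on washed Nitrosomonas europaea and Nitrosospira multiformis, 0.1% DMSO reduces apparent Km and Vmax by around a third. Laboratories do not all get the same result, the cause is unknown, and the effect has not been established in archaea. You need to test your own organism at your own dose.

Do not rely on a tidy fit, an unchanged Vmax/Km or healthy growth. In those bacteria, all three are compatible with a lowered plateau. A spot check at low ammonium can miss it too.

1. Write down the largest bias you can accept for Km and for Vmax.
2. Divide each of several independent cultures into two washed portions. Give one 0.2% DMSO and the other none.
3. Keep both at the same pH and temperature, chosen to suit the archaeon, and measure rates up to ammonium saturation.
4. Fit the Michaelis–Menten equation to each curve. For each parameter, calculate 100 × (value with DMSO/value without − 1) within each culture, then the mean and its confidence interval.
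5. Compare each interval with your limits. If it is too wide to decide, add replicates. Lack of significance is not a pass.
6. To explore dose dependence, run 0.05%, 0.1% and 0.2%. None of these is an established safe level.

For the screen itself, keep solvent low and equal across doses, and compare additives with the solvent-only control. Otherwise, any solvent effect gets attributed to them. Dissolving additives directly in medium avoids DMSO, although it restricts the doses of poorly soluble ones.

If you have only DMSO curves so far, label them accordingly and apply no correction factor. Use them as the baseline only once both intervals fall within your limits. Failing that, publish the solvent-free constants.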